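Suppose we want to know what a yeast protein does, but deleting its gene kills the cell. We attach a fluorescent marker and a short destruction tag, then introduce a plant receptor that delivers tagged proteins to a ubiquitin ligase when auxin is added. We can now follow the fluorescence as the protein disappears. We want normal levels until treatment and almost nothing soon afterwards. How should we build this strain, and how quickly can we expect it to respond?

Most people reach for the strongest promoter available, TDH3, also called GPD, to express the receptor. The flaw is the assumption that receptor is in short supply. With the moderate ADH1 promoter, there is already enough. Going higher can erode your protein before treatment and leave more of it afterwards.

Why might that be? A bridge has to hold both partners, and with too many receptors, some may hold only target while others hold only ligase. This explanation is unproven, and not every target suffers, so compare promoters on your own protein.

Begin by integrating OsTIR1(F74G) under ADH1, and add 0.5 µM adamantyl-auxin to growing cells. Subtract untagged background from every reading. Divide treated signal by starting signal to get the fraction left. For basal loss, divide starting signal by that of a tagged, receptor-free strain and subtract the result from one.

Proteins near the 80th to 90th abundance percentile can be about 90% gone in half an hour and over 95% gone in an hour. The top 5% may take two hours or more, and extra receptor will not rescue the most abundant.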